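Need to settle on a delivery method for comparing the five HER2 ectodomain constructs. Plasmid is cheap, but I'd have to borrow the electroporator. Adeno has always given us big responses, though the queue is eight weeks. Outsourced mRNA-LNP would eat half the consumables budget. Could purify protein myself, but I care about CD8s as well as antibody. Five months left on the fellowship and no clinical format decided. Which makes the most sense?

Borrow the electroporator and use plasmid. It gives you both CD8 and antibody responses, you can start within weeks, and you'll have time to repeat the comparison. Its moderate potency also helps, since adenovirus can flatten differences between constructs in mice even at reduced doses, possibly because each transduced cell still makes ample antigen.

Put all five in one backbone and use endotoxin-free preps, checking expression by transfection first. I'd give about 20 micrograms into the tibialis anterior on days 0 and 21, using the owner's validated pulse settings, with eight mice per group plus empty vector and an unmodified reference. Bleed before boosting, then measure titrated IgG and CD8 responses by intracellular cytokine staining around day 35. A small pilot at 5 and 20 micrograms lets you practise and find a submaximal dose. Book the machine for the boost and repeat at the same time.

Rankings may not transfer between platforms, so with no clinical format chosen, save some money to test the best two and the reference as mRNA-LNP in month four. Get the quote and lead time now.

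I'd use mRNA for all five only if it becomes the likely clinical format or the electroporator falls through. Adeno is worth the queue if the product is likely to be adenoviral, but don't discard a plasmid winner just because it ties there. Protein is the weakest choice for your CD8 question.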